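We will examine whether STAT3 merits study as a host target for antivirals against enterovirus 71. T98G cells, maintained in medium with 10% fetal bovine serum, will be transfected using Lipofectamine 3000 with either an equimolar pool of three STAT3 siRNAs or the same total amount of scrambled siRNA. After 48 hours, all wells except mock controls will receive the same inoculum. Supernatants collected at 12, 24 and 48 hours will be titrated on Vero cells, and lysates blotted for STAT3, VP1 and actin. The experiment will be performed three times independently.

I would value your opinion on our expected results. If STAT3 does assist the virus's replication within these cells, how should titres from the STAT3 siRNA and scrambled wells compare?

If STAT3 assists replication, the STAT3 siRNA wells should yield lower titres than the scrambled wells. The gap may be small at 12 hours, when relatively little progeny has been released, and should be clearer by 24 hours as successive rounds of infection compound it. It may persist at 48 hours or narrow if the control cultures are running out of cells. Expect a partial reduction, since knockdown is incomplete and a helpful host factor need not be essential.

What could undo this reading is a loss of healthy cells. STAT3 supports growth and survival in glioblastoma lines, so its depletion might lower yield simply by leaving fewer cells to infect. The question is how much loss that would take. Yield scales roughly with the number of productive cells, so a 20% deficit would cost only about 0.1 log, within ordinary titration error. Even a fivefold fall would require around four fifths of the cells to be lost or incapacitated.

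A transient, partial knockdown in T98G cells supported by 10% serum is much more likely to slow growth modestly than to cause damage on that scale. Such damage would also be conspicuous, as sparse or rounded cells at inoculation and weaker actin from equal fractions of each lysate. Stress from the transfection itself is shared, because both arms receive the same reagent and total amount of siRNA. The blots add a useful distinction, since a fall in VP1 relative to actin indicates less viral protein for the same amount of cell material.

The straightforward expectation therefore holds. You should see lower titres after STAT3 knockdown across the three experiments, accompanied by reduced STAT3 and VP1 with comparable actin, and that result would justify studying STAT3 further as an antiviral target.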